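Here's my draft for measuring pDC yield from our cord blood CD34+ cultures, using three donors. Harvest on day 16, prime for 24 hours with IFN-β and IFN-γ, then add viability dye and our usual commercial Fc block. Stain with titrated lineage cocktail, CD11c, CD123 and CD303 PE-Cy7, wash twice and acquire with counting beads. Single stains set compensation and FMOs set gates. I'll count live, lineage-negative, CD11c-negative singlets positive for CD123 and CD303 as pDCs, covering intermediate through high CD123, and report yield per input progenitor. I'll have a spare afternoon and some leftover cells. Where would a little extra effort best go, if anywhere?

Counting beads, a viability dye and singlet gating cover the main counting errors, and three donors will give a first view of biological spread. The antibodies are titrated, and single stains and FMOs handle spillover, so more work on those would add little. An FMO, though, omits the antibody and cannot show whether that antibody sticks to the wrong cells.

That matters because your usual Fc block is being asked to work on cells that may differ from its usual targets. IFN-γ strongly induces the high-affinity Fc receptor CD64 on myeloid cells, and commercial blocks vary in how well they cover it. CD64 can also bind cyanine tandems such as PE-Cy7. The lineage and CD11c exclusions should remove mature monocytes and conventional dendritic cells, but a day 16 culture can contain immature myeloid cells that lack those markers and express intermediate CD123. Your gate includes that range, leaving CD303 PE-Cy7 as the only thing separating them from pDCs. Nonspecific binding could therefore inflate the yield consistently in all three donors.

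Narrowing the gate to high CD123 would risk discarding real, less mature pDCs. Comparing with unprimed cells would not settle it either, since priming can change true CD303 expression. What distinguishes the possibilities is whether the primed cells bind an irrelevant antibody of the same form.

Use the afternoon on leftover primed cells, staining the full panel with either CD303 or a concentration-matched PE-Cy7 isotype control, each under your usual block and under that block supplemented with human IgG and a tandem-dye blocker. Look particularly at the CD123-intermediate cells. If the isotype leaves the pDC gate essentially empty and extra blocking does not change the CD303 count, keep your draft. If isotype-positive events appear and the stronger block removes them, adopt it for all donors before calculating yield. If they persist, move CD303 to a non-cyanine, preferably Fc-silent, reagent.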